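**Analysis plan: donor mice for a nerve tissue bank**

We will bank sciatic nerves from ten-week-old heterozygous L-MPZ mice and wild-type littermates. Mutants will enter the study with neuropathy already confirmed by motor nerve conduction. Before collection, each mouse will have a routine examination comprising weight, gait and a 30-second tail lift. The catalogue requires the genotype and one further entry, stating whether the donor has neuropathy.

**Rationale.** The length of suspension matters when posture is being used to reveal a subtle phenotype. Heterozygotes of this line tend to draw their hindlimbs together only after minutes, so a study asking whether their posture is abnormal would warrant a six-minute recording. In this project, conduction testing establishes neuropathy before enrolment, and the catalogue asks only whether it is present. Prolonged suspension could not change that entry and would impose extra stress on the donors.

**Classification.** Each mutant's neuropathy entry will be taken from its conduction record. A second person will match that record to the animal's identifier and genotype. We will summarize the number of donors by genotype and neuropathy status.

**Routine observations.** Weight, gait and the tail lift will be kept as descriptive health notes, with the duration of the lift stated. Spread hindlimbs during those seconds are compatible with mild neuropathy and will not override the diagnosis.

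**Decision.** We will carry out the ordinary brief examination and proceed to tissue collection as scheduled.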